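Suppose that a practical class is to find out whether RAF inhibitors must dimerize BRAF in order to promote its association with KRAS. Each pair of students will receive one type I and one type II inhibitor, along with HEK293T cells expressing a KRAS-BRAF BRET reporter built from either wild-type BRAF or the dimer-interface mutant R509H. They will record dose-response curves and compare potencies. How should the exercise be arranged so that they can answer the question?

Have the students establish, for each inhibitor, that the mutant still binds it and no longer dimerizes in response to it. R509H itself weakens binding of representative type I inhibitors to purified kinase domain about four- to sevenfold, so a shifted KRAS curve can exaggerate dimer dependence. Representative type II inhibitors bind the mutant normally but still dimerize it, so a surviving response does not show independence.

1. Set up time-resolved FRET assays for both purified kinase domains. Use 50 nM His-tagged protein, 2 nM europium anti-His antibody and 60 nM Alexa Fluor 647 ATP-site tracer in 50 mM HEPES pH 7.5, 100 mM NaCl, 3 mM DTT, 10 mM MgCl2, 1 mM EDTA and 0.01% Brij-35.

2. Titrate each inhibitor and incubate for one hour at room temperature. Excite at 340 nm and read the 665/615 nm ratio. Subtract antibody-plus-tracer blanks, normalize to vehicle and fit four-parameter curves. An IC50 near the protein concentration can conceal a difference, so repeat such curves with less protein.

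3. Measure the tracer Kd for each protein. With little ligand depletion, calculate Ki = IC50 / (1 + [tracer]/Kd).

4. Measure dimerization by BRET between membrane-targeted kinase domains after two hours of drug at 37 °C. Measure KRAS association over the same doses, for both wild type and mutant.

5. Interpret each compound separately. Where binding is preserved and induced dimers are gone, a lost response supports dependence and a retained one supports independence. Where dimers persist, the test is inconclusive. Where binding weakens, first try doses confirmed to saturate both proteins in cells, although this remedy is unproven, and then another compound or mutant.

Students whose compound and mutant never pass both checks should report their curves and state that the dimerization requirement remains unresolved.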